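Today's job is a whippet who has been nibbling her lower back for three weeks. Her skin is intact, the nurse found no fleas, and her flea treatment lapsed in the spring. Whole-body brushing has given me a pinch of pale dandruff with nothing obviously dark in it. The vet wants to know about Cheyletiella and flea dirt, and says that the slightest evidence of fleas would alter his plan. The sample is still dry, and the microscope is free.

I need a paraffin slide for the mites, so it is tempting to mount the lot. But any flea dirt here will amount to a speck or two, which I could easily pass over among all that scale. Wet paper finds such traces more often, probably because the blood spreads well beyond the speck. I must therefore divide the sample before any oil touches it.

I will pick out the hair, check that there are no bloody crusts and scatter half on white blotting paper with three drops of water. While that dries for ten minutes, I will mount the rest and scan every row at ×40 total magnification, condenser down, for mites, eggs and dark red commas or rounded particles. Then I will tap the paper from behind and look for reddish halos.

A single halo or typical particle means I write "present". I will write "not detected" only if both halves are negative. If only the paper is positive, I will recheck her skin for bleeding. If I see no mites and he still suspects them, I will collect more.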